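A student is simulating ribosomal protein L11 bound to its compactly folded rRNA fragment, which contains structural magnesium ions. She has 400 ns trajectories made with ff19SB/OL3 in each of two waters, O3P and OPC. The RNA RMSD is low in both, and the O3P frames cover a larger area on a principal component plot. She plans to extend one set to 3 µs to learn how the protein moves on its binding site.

**Does the larger area show better sampling?**

It may show damage. Polarizable O3P combined with ff19SB/OL3 can disorder a protein within the time she has simulated, even while the RNA looks normal. She should calculate protein RMSD alone, inspect component loadings and metal distances, and view the loops and termini, where unraveling starts.

**Can she just extend the OPC runs?**

Fixed-charge water is the right choice, but OPC alone is insufficient. It can disrupt interfaces and intricate RNA folds, often only after 500 ns. The interface evidence is sparse, so she must test her own complex.

**What should she run and measure?**

She should run ff14SB/OL3 in SPC/E beside ff19SB/OL3 in OPC, with matching ion parameters and restrained structural magnesium. About four 500 ns replicas of each should precede extension. Throughout all 3 µs, she should plot protein-RNA contacts and RNA tertiary contacts, including those made by 2′-OH groups, using identical cutoffs. An opening seen only in OPC is a possible artifact, although survival in SPC/E does not establish accuracy.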